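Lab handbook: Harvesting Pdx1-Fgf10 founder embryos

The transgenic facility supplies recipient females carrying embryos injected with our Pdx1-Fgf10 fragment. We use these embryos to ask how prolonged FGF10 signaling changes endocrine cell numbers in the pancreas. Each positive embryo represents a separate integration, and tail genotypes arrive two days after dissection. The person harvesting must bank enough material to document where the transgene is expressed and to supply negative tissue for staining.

1. Dissect by E18.5. This construct can cause severe lung malformation and death around birth.
2. Bank lungs with pancreas, stomach and duodenum from every embryo. The published promoter domain omits weak, transient lung activity, which FGF10 appears to prolong by maintaining progenitors.
3. **Process all five lobes under separate labels, for both RNA and sections.** A lone lobe may be affected, so one sample can falsely clear an embryo. Note enlargement and widely spaced terminal branches.
4. Run transgene-specific RT-PCR and in situ hybridization at multiple levels. Secreted protein travels, and its source may be a small cluster.
5. Take negative tissue from nontransgenic littermates. Healthy-looking transgenic lobes may have encountered FGF10 earlier, and other organs have not been shown to be negative.
6. Co-stain lung for FGF10 and PDX1. Normal lung lacks detectable PDX1 by E14.5, so retention supports the maintenance explanation without proving it.
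7. Tally affected founders. Repeated lung involvement argues against integration effects. Budget for about half, and revise this thinly supported figure against your own records.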